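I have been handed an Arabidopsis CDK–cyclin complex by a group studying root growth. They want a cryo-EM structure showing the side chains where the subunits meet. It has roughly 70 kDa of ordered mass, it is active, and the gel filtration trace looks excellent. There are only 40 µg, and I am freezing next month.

Most people would freeze it in its buffer and hunt for thin ice, and I am tempted. But its human relatives can lie almost entirely on one face, probably at the air–water interface. Beautiful ice would then still give me a smeared map. I can hardly afford the protein that detergent needs, and tilting a single view by 30° fills only half of Fourier space.

I had better order the additive peptide now, the 21-residue one with five lysines that resembles cyclin B1's amino terminus. I cannot assume that any basic peptide will do. At 0.4 mg/mL I have 100 µL of sample, which is ample at 4 µL per grid. I will add peptide to 200 µM on ice and leave one portion without it. That control matters, because the evidence is slim and may not extend to plants.

Before requesting a long run, I will refine at least 500 movies per condition in 3D and compare angles and directional resolution. If streaks persist, I will ask about removing flexible domains first.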